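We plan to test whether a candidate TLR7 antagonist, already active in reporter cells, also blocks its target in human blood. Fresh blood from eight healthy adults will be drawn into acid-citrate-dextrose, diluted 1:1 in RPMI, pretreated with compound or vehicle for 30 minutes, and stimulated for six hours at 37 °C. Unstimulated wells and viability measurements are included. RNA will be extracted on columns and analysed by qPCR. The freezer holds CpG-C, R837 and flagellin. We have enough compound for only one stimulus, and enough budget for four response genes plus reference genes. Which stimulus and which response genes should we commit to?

Your compound needs to be challenged through TLR7, and the three stimuli reach different receptors. CpG-C acts through TLR9 and flagellin through TLR5, so either could leave a perfectly good antagonist looking inactive. R837 reaches the right one, with little TLR8 activity. The harder question is what it will let you measure in six hours.

Plasmacytoid dendritic cells, the main interferon source here, number only five to ten per microlitre among several thousand leukocytes. Their own transcripts are therefore diluted roughly a thousandfold. However, they should start secreting interferon within two or three hours, and tens of picograms per millilitre can switch on genes in most surrounding leukocytes within another two. That amplification fits your window, and should beat the modest inflammatory response expected from R837.

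Citrate deserves a thought, because several millimolar remains after dilution, far more than the calcium RPMI supplies. But TLR7 and interferon signalling are not primarily calcium driven, so I would expect some dampening at worst. The medium's bicarbonate should absorb most of the acidity. Globin RNA matters little with specific primers, and your viability measurements cover toxicity masquerading as inhibition.

Amplification does bring one real risk. If interferon production exceeds what the responding cells need tenfold, blocking eighty percent of it could barely move the downstream genes. That argues for a moderate stimulus and for spending one assay on an interferon transcript itself, which should rise enough to be detectable despite the dilution.

I would commit to R837, with IFIT1, MX1 and RSAD2 as the main readout and IFNA2 as the upstream one, comparing compound with vehicle within each donor. First titrate R837 in this same diluted blood, which costs no compound, and pick a submaximal dose. Also treat the columns with DNase, since IFNA2 lacks introns. I am very sure of the stimulus and fairly sure of the panel, with IFNA2 the likeliest to be noisy.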